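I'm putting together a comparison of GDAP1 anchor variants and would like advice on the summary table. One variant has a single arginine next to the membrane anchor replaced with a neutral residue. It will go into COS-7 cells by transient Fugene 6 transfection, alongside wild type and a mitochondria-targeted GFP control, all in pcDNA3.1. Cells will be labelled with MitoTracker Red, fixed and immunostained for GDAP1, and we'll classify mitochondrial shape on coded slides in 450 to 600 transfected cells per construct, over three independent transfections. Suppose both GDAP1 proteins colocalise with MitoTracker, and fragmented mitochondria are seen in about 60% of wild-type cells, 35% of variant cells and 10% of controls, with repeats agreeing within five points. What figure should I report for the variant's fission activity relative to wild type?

Let's follow the signal from plasmid to percentage. Some cells take up no DNA, but we count only transfected ones, so efficiency drops out. The plasmid then makes protein, which can persist or be degraded. Could the variant simply be scarcer? We would probably need a substantial, consistent shortfall, roughly twofold if the response is proportional, to explain this gap. With the same vector, one substitution and three agreeing transfections, we have no particular reason to expect that. Comparing staining intensities on the existing slides would check it cheaply.

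Next, the protein can reach mitochondria or be left in the cytosol or ER. An arginine beside the anchor could affect that sorting, but both proteins colocalise with MitoTracker, so gross mistargeting is unlikely. Through labelling and fixation, we could lose detached cells or miss depolarised mitochondria, but nothing here suggests selective loss large enough to matter.

Finally, each cell becomes a score, and some would be fragmented without added GDAP1. Our control puts that at 10%. Dividing 35 by 60 gives 58%, but credits that background to both proteins. Subtracting it leaves 25 points for the variant and 50 for wild type.

So we report about 50% of wild-type activity, from (35 − 10)/(60 − 10). We label the column "fragmentation above control, relative to wild type", since it scores cells rather than fission rates. Alongside it we give the raw 60%, 35% and 10%, and the spread of the ratio calculated within each transfection.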